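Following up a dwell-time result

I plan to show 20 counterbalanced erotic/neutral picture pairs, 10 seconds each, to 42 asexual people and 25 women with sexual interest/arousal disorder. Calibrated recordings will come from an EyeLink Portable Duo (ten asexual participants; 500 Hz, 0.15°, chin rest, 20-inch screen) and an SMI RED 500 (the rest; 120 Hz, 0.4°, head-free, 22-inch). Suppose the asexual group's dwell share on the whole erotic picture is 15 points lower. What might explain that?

The likeliest explanation is a real difference in viewing preference: erotic pictures hold the asexual participants' gaze less, through lower interest, more avoidance or both.

Could the two trackers be responsible? Their accuracy differs by a quarter of a degree, whereas whole pictures span many degrees, and samples every 2 or 8 milliseconds both resolve ten seconds of viewing easily. Screen size and head restraint apply to both pictures in a pair, with sides counterbalanced. Also, only ten of the 42 asexual participants use the EyeLink, so it would have to lower their share by about 63 points to shift the group mean by 15. The equipment cannot plausibly do that.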